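Alanine substitution is meant to reveal whether a protein needs its phosphorylation sites. In disordered regions, it can also weaken neighbouring docking motifs, probably because binding partners reach beyond the motif's core. The accumulated damage is then read as a need for phosphate. More generally, when two properties share structure, removing one can take the other with it.

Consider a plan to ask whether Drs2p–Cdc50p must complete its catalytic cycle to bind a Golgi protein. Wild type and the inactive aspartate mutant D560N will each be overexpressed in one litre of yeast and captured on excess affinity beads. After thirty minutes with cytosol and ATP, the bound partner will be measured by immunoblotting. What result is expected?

D560N corresponds to the alanines, and cycling to phosphorylation. The property at risk, in place of a docking motif, is the quantity of bait. Beads carrying less complex will tend to capture less partner, so the mutant lane should be faint even if cycling is irrelevant to binding.

That shortage is a known feature of D560N, which strongly depresses expression of both subunits, although the mechanism remains open. The better inactive control is the dephosphorylation mutant E342Q, which retains Cdc50p and is recovered at wild-type levels. Grow it beside wild type, and blot both subunits in equal amounts of membrane protein and in bead samples from equal culture volumes. Compare partner binding once these match, supplying phosphatidylserine and phosphatidylinositol-4-phosphate to both samples so that wild type can cycle, and interpreting E342Q as a pump that should still accept phosphate but cannot finish its cycle.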